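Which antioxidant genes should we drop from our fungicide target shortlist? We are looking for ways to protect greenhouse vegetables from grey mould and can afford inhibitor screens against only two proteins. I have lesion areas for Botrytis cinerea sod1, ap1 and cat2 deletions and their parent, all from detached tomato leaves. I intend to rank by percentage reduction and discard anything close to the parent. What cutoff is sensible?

Lesion reduction belongs to a strain and host together, so no cutoff will make that ranking safe. Detached tomato can make ROS-detoxification mutants look almost normal. You could discard AP1, although its loss weakens infection on most hosts examined.

Rebuild the ranking first. Assay every strain in parallel on tomato plus attached bean, Nicotiana benthamiana and Arabidopsis, adding your intended crop. Use ungerminated conidia, three runs, five plants per host and three or more spots per plant and strain. Score lesion frequency and area beyond the droplet at 48–60 hours, normalising area to the parent within each host and run. Model strain, host and their interaction with run and plant effects. If the interaction is supported, rank within hosts.

Then test the mechanism using RBOHD activation-impaired Arabidopsis. Calculate R = (mutant/parent on impaired plants) / (mutant/parent on wild type), with a confidence interval. Above one, weakening the burst helps the mutant preferentially.

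Set aside generally unfit strains or disagreeing transformants. Evidence for this panel is narrow, so pilot it on your cultivars before spending the screening budget.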